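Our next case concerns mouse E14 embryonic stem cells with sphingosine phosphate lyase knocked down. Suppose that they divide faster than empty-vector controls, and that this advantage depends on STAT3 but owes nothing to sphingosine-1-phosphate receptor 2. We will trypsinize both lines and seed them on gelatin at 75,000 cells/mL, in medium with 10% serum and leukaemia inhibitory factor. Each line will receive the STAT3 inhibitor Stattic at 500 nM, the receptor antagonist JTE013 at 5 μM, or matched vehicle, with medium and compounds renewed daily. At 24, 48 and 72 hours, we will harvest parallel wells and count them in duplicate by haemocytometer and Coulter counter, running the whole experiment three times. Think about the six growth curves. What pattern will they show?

A lower count can mean death as well as slower division, so toxicity deserves a thought. To mimic loss of the growth advantage, though, a drug would have to kill knockdown cells preferentially, since equal killing preserves the ratio between lines. Stattic is thiol-reactive, but 500 nM in serum is a modest dose, and trypan blue counts including floating cells would reveal substantial death.

Your controls also use STAT3, downstream of leukaemia inhibitory factor, so complete blockade could compromise both lines. Partial inhibition is likelier here, making collapse within 72 hours improbable. JTE013 can affect sphingolipid enzymes at micromolar concentrations, but serum binding reduces exposure, and it is unlikely to erase the advantage that way.

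I would expect two high curves and four lower ones. Knockdown cells with vehicle or JTE013 will rise fastest and nearly together. Controls with vehicle or JTE013 will form a slower pair. Stattic will pull the knockdown curve down towards the Stattic-treated control, which should lie at or somewhat below the vehicle control. Gaps will be small at 24 hours and clearest at 72, with the knockdown-to-control ratio staying elevated under JTE013 and approaching one under Stattic.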